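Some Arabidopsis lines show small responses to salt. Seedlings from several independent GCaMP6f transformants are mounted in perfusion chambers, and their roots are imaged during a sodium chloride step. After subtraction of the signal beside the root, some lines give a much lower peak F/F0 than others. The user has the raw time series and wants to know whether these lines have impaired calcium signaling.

Scoring these lines as impaired could mistake a shortage of sensor for a signaling defect. Subtracting the surrounding medium leaves root autofluorescence in F0. For resting sensor signal G, autofluorescence A and true fold change R, the measured ratio is 1 + (R − 1) × G/(G + A). When the sensor supplies a quarter of baseline, a fivefold change reads as twofold.

To diagnose this, first graph each root's peak against its background-subtracted baseline, keeping settings and root zone constant. Then inspect time to peak, half-width, noise and bleaching. Suspect weak expression when small responses come from dim, noisy roots with normal timing. Consider elevated resting calcium when they come from bright roots. Investigate signaling when brightness matches or timing changes.

Brightness is only indirect evidence, so confirm expression with an anti-GFP antibody and measure untransformed roots to see whether A is large enough to explain the gap.

If expression is weak, report brightness groups separately without pooling amplitudes, and repeat the comparison in evenly expressing lines that rest well above untransformed roots.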